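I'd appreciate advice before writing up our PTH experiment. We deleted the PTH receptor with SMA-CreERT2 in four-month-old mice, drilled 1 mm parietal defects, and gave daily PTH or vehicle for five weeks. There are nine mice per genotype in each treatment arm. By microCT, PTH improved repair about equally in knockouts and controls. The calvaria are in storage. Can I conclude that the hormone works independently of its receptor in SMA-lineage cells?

That conclusion could mistake a response in untargeted tissue for a dispensable receptor. Roughly six tenths of the new bone grows on the dural face, where your driver recombines poorly. PTH can still act there, and the scans also count old bone.

Give injured reporter mice your exact deletion regimen. Declare new bone area at the labeled sites, probably the outer face and leading edge, your primary outcome before examining knockout sections.

Decalcify the calvaria with both faces intact and take central sagittal sections for H&E. Include a constant 0.5 mm margin, widened for everyone if new bone extends farther. Using cement lines and collagen alignment as boundaries, trace outer, edge and dural deposits separately, and calculate one mean per site per mouse.

Within each site, test the genotype-by-treatment interaction. Receptor dependence predicts a smaller PTH benefit at labeled sites, with the dural benefit largely preserved. Report intervals, because nine mice per group may leave interactions uncertain. A preserved dural response says nothing about whether dural cells require the receptor.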